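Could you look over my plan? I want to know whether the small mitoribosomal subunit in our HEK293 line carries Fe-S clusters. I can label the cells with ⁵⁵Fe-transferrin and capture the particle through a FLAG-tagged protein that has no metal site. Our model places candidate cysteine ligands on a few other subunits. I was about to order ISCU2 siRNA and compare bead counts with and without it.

Order siRNAs against the ligating subunits instead, covering every proposed cluster. Cells lacking ISCU2 act iron-starved and load their mitochondria with iron, which probably aggregates and follows the beads. Counts may rise even as real clusters disappear.

Subunit depletion can remove the signal without changing cellular iron. Confirm that lysate ⁵⁵Fe per milligram stays similar, then look for bead counts per milligram of input to fall toward an unrelated mitochondrial FLAG control. Blot for bait and partners to check assembly.

Results differ between labs, so pilot any ISCU2 knockdown by counting lysate and control beads.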